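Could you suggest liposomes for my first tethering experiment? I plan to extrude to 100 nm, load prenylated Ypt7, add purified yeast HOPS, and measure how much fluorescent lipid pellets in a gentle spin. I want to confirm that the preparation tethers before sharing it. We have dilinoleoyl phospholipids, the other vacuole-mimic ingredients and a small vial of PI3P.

The easy choice is a stock recipe, which means letting a customary dose decide whether a protein works. That goes wrong when the dose was settled on a responsive target and is then applied to a more demanding one, whose signal stays at background. Yeast CORVET suffers this way: it needs about 10 mol% PI3P in the full dilinoleoyl vacuole mimic, and can look dead at the usual level.

Your complex, however, is HOPS, the very one that the recipe serves, and it tethers Ypt7-loaded liposomes of varied composition. Make the ordinary vacuole mimic with 1–2 mol% PI3P. Load Ypt7, incubate with HOPS, spin, and calculate the fraction of fluorescence lost from the supernatant. Compare that with the usual buffer-only and Rab-free samples.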